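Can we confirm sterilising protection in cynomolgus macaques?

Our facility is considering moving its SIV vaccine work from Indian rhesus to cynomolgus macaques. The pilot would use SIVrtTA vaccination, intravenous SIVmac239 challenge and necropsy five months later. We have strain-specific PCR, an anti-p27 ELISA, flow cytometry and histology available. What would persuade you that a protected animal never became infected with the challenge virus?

Most people would start by running PCR on more tissues and confirming that antibodies stay flat. That is right for overt infection, but Indian rhesus macaques that pass those checks can still have lymph node CD8+ responses to Nef, which the vaccine lacks. Their spleens can also stain for Nef after SIVrtTA, although that evidence amounts to anecdote. Suppressed or cleared infection is the probable source. None of this is established in cynomolgus macaques, so your pilot has to look for itself.

First, budget for vaccinees that are never challenged, given the same vaccine and sampled at the same time after vaccination. Everything else depends on their nodes and spleens, and blood drawn before challenge is no replacement. Obtain naive and wild-type-infected tissues as well, and have someone code all the samples.

Next, prepare viable mesenteric node cells at necropsy. Give them 14 hours with peptides spanning the part of Nef found only in the challenge virus, using 15-mers with an 11-residue overlap at 5 µg/ml. Stain for IFN-γ, TNF-α, IL-2 and IL-17. For each cytokine combination, subtract the medium-only result and call CD8+ frequencies above 0.01% positive.

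Then stain spleen sections with KK77 or another antibody specific for wild-type Nef.

Finally, break the code. If unchallenged vaccinees look much the same in an assay, change no classifications on its account. If only challenged animals show signals, report probable controlled or cleared infection, and try placing stain-positive animals between complete and partial protection. For animals with only a T cell response, the case for moving them is unsettled, so record it and leave their class alone.

Is this certain to settle your question? No. Cross-reactivity could make either assay uninformative, the T cell test doesn't distinguish complete from partial protection, and negative results cannot prove that infection never happened.

Run the pilot with both assays and the matched controls, and describe animals negative throughout as having "no evidence of challenge infection".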